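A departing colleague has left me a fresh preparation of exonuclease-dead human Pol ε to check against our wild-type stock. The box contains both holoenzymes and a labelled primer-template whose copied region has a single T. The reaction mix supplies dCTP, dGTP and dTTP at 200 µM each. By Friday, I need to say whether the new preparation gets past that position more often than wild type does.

A quick comparison of full-length bands could mistake a more active preparation for a less accurate one. I need matched activities and the fraction of extended primers that get through.

Is the substrate suitable? The troublesome arrangement is a template C with dGTP missing. There, wild-type human Pol ε tends to insert A and read through about as well as exonuclease-dead enzyme, so the comparison says little about proofreading. My site is a T, and the missing nucleotide is dATP. Proofreading should hold wild-type bypass down there, so I will use the substrate in the box and run the ordinary assay.

1. I will measure extension with all four dNTPs and choose amounts of the two preparations that give equal polymerase activity.
2. I will add primer-template in several-hundredfold excess over enzyme. A polymerase that falls off will then usually find a fresh primer instead of retrying a stalled one.
3. I will keep the three dNTPs at 200 µM, because the gap between the enzymes can vanish at physiological concentrations.
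4. I will incubate at 37 °C, stop an aliquot every minute for four minutes and separate the products on a denaturing gel.
5. For each lane, I will calculate percent bypass as 100 × full-length / (full-length + stalled). Unextended primer stays out of the sum.
6. I will average the four values once I see growing products, plenty of unused primer and a stable percentage. If the percentage drifts upward, I will repeat with less enzyme or shorter times.

Higher bypass by the new preparation will have its usual meaning, which is consistency with lost proofreading. Findings elsewhere are mixed and few sequence contexts have been examined, so I will confirm the separation in an independent run on this template. Friday's report will give it as a relative difference under forced conditions.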